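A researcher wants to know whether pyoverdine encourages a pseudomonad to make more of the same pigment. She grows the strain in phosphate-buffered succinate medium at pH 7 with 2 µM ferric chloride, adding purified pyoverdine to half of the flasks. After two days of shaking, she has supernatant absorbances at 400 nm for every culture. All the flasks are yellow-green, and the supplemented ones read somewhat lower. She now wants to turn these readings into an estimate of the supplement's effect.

A quick comparison would report inhibition, although the supplement may be able to induce synthesis. To see why, start with what each reading contains.

Final pigment is the added dose D plus net synthesis S. For a 1 cm path, in µM:

S = A400/0.019 − D.

The apparent effect is E = S(treated) − S(control), so its sign depends on the control. In aerated, neutral phosphate medium, 2 µM ferric chloride leaves cells short of iron, making S(control) large. Added pyoverdine delivers iron and relieves that shortage. E can therefore be negative even when the supplement stimulates synthesis.

To reveal induction, S(control) must be near zero. Fresh 2 µM ferrous sulfate can hold it there for two days without a chelator, even though Fe(II) oxidizes in air. Changing the salt can thus reverse the sign of E. The procedure follows:

1. Make iron-free, phosphate-buffered medium with 4 g/L succinic acid, pH 7, in acid-washed glassware.
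2. Add pyoverdine at zero and at 1 to 10 µM. It goes in first so that it can bind iron before precipitation.
3. Freshly dissolve 27.8 mg FeSO₄·7H₂O in 100 mL water, filter at 0.2 µm, and promptly add 2 mL per liter. Prepare ferric chloride flasks alongside.
4. Inoculate lightly, shake for two days at room temperature, read the supernatants, and calculate S and E.
5. Verify that the ferrous control grew with almost no pigment. The evidence for this baseline is narrow, so titrate to the lowest repressing iron concentration if it fails.
6. Check for sequestration. Binding is one-to-one, so 1 µM pyoverdine leaves 1 µM iron, which must repress when supplied alone.
7. If possible, control for iron delivery with a foreign pyoverdine that feeds a mutant lacking the strain's own pyoverdine receptor.

A positive E that survives these checks fits receptor-mediated feedback without proving it. Repression also does not show that the iron stayed ferrous.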